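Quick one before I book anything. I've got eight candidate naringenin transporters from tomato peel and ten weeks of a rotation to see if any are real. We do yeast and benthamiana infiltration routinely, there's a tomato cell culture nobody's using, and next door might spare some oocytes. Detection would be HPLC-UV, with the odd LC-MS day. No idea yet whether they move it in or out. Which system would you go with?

I'd go with yeast, since it's already running and can test all eight in both directions. Naringenin diffuses across membranes readily, so expect substantial background and keep assays short.

1. In weeks 1 to 3, clone all eight with and without GFP, and check localisation. Use a strain lacking major exporters such as PDR5 and SNQ2 if available, and make plant constructs in parallel.
2. In weeks 4 to 6, feed 50 to 100 µM naringenin to three transformants each, plus empty vector. Filter about 20 OD units at 2, 5, 15 and 30 minutes, wash cold, extract in methanol and read at 290 nm. Less accumulation suggests export, while more suggests import or vacuolar storage.
3. In weeks 7 to 10, test the best two by preloading and following release, confirm by LC-MS, and localise them in benthamiana.

Pilot the assay on empty vector cells this week, to learn whether UV is sensitive enough.

Benthamiana leaf discs are the fallback for proteins that misbehave in yeast, especially full-size ABC transporters, though leaves will glycosylate naringenin. There, an exporter could raise free naringenin while depleting its glycosides and so look like an importer, so judge direction from totals in both discs and medium after complete beta-glucosidase hydrolysis. Oocytes are worth requesting for an NPF or similar hit. Skip the tomato culture, as stable lines would eat your rotation. For now, just book LC-MS around weeks 2, 6 and 9.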